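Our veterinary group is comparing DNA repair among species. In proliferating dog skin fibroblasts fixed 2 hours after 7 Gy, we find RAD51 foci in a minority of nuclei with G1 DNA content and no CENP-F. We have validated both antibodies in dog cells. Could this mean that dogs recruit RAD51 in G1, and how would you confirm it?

Most people would add an EdU pulse before irradiation. That removes S-phase cells but misses cells irradiated in G2 or mitosis, which can divide and bring their damage into G1 unlabeled.

You need to stop division too. Titrate nocodazole from 50 ng/mL to the lowest level at which unirradiated dog cells accumulate mitoses without anaphases or telophases. Apply it, or vehicle, from an hour before irradiation or sham treatment until fixation. Compare sham-subtracted responses in unlabeled 2N interphase nuclei. Persistence supports G1 recruitment, whereas disappearance, with S/G2 foci intact, suggests inherited damage.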